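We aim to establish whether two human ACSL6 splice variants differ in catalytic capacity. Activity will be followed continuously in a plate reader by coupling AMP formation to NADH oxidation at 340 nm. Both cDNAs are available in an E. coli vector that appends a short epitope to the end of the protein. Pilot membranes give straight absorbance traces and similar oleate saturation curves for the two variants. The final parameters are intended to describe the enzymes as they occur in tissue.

**Primary material.** Final estimates will come from proteins with native C-termini. A short tag at that end can reduce ACSL6 activity per molecule by about an order of magnitude compared with a tag at the N-terminus, probably because the terminal domain closes less readily. Straight traces do not exclude this, and two impaired variants could look alike. Analyzing only the pilot constructs could therefore misstate both capacity and the difference between variants.

**Constructs.** Each variant will be rebuilt as start codon, hexahistidine, short linker, complete coding region and immediate stop. The N-terminal segment will remain, as its removal can affect isoforms differently. Untagged variants, pilot constructs and empty vector will complete the panel. None will be co-expressed, because mixed dimers may depress activity.

**Enzyme amount.** All membranes will be probed with one antibody to an ACSL6 region shared by both variants. Signals near 70 and 140 kDa will be summed.

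**Assay.** Wells will contain about 0.1 mM Triton X-100, since 1 mM can halve activity. ATP will be optimized between 1 and 20 mM. We will confirm that the coupling enzymes are not limiting and use only readings below 20% oleate conversion.

**Calculation.** Slopes will be converted using two NADH per acyl-CoA. Specific activity will equal (sample rate − empty-vector rate) / ACSL6 amount. Vmax and Km will be fitted for every construct, with uncertainty estimated across independent preparations.

**Decision rule.** His-tagged parameters will be applied to tissue only if they agree with untagged parameters. Otherwise, the untagged estimates will be used. Literature values from C-terminal fusions will not count as validation.

**Uncertainty.** The expected loss rests on limited evidence, and outside findings are mixed. The analyst will check it for each variant by comparing the pilot and rebuilt constructs across the oleate range. No fixed multiplier will be applied to pilot data.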